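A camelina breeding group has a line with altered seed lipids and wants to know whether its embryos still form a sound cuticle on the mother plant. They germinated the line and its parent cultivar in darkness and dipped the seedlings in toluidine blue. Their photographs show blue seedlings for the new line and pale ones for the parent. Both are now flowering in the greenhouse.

Dye uptake reflects permeability at the moment of dipping. A seedling's surface has been both built in the seed and expanded after germination, so failure in either period gives the same blue. Isolating the first period therefore requires staining the embryo itself.

However, even normal embryos start out permeable. In Arabidopsis, they only begin to exclude dye around mid torpedo, well after the cuticle looks continuous. It follows that the comparison belongs late, when embryos fill the seed but have not dried. Timing and recipe need checking in camelina, so first stain a series of parent embryos to find when they stay pale.

Tag opening flowers, harvest both lines at that age, and verify matching stages. Dissect many embryos into baskets, rejecting injured ones. Immerse for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then rinse five times in tap water. Photograph beside undyed controls, recording how many stain and how extensively.

Excess staining supports a defect arising in the seed. Pale embryos point to later failure.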